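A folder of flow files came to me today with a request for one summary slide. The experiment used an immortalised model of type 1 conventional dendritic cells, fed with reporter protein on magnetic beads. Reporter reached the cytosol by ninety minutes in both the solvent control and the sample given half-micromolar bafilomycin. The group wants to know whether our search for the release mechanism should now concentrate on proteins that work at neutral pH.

Matching results like these can arise because release ignores pH, or because the inhibited phagosomes still become just acidic enough to trigger it. Half-micromolar bafilomycin does not guarantee neutrality. Nor does the cell type, since a line can acidify even though its primary counterparts stay near neutral.

My slide will therefore say, "Strong acidification appears unnecessary, but mild acidity remains untested." Support for this worry is narrow and other groups' findings are mixed, so I will propose a direct check.

We would follow matched pHrodo beads in live cells for all ninety minutes, counting only internalised beads. Dividing the rise from baseline under drug by the rise under solvent gives the remaining response, although it does not give a pH. Alongside solvent and bafilomycin, we would measure release in continuous ammonium chloride, using just enough to flatten the trace and verifying that the reporter tolerates it.

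Should the base alone stop release, I would keep acid-activated candidates, remembering that it also disturbs trafficking. I would narrow the search only if release survives verified neutralisation in an assay shown to detect reduced cargo.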